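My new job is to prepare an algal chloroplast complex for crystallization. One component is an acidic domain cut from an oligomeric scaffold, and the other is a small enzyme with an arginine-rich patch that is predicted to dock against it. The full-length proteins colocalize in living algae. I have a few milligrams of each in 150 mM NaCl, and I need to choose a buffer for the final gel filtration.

This contact looks electrostatic, and trimming the scaffold may have removed the avidity that supported it. Salt will weaken it further as the column pulls the partners apart. Even 50 mM NaCl is a poor first bet, because a pair that holds at 5 mM can be mostly separated at 10 mM.

So I will dialyze both stocks against 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column to match. The enzyme goes in at twofold molar excess for five minutes on ice, and I will load only if everything stays soluble. Leftover enzyme may cling to the resin, which I can afford, since a high-salt wash will retrieve it. What counts is both bands moving together on SDS-PAGE across the fractions, relative to single-protein runs.

Before setting drops, I want native mass spectrometry in about 5 mM ammonium acetate to exclude a resin artifact. The threshold is not well established across proteins, so I will also try 10, 20, 50 and 150 mM NaCl. Even crystals would not prove that this contact forms in chloroplasts.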